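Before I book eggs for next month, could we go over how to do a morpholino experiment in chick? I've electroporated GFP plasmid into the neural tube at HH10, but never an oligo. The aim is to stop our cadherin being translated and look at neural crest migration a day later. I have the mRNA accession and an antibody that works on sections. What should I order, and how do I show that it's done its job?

Order a 3'-fluorescein translation-blocking 25-mer and a matching labelled control from Gene Tools, who design from your accession. Fluorescein provides both tracing and charge for electroporation.

Inject 0.5 to 1 mM with 0.3 µg/µl carrier plasmid, omitting Fast Green, which can hinder uptake. Start with your usual settings, or five 50 ms pulses at 15 to 20 V. Use HH8 to HH8+ for cranial crest, which is already leaving at HH10, or HH11 to HH13 for trunk.

Stain sections for cadherin, fluorescein and Sox10 or HNK-1 at 8 and 24 hours, comparing with the untreated side and control embryos, about ten each. If protein persists, electroporate earlier, since existing cadherin must turn over.

Confirm specificity with a second, non-overlapping oligo or a resistant rescue plasmid, kept low because excess cadherin can itself block migration. Map each target onto the genome too. Oligos spanning an exon junction or binding within an internal exon may also disrupt splicing, so check those by RT-PCR for intron retention or exon skipping.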